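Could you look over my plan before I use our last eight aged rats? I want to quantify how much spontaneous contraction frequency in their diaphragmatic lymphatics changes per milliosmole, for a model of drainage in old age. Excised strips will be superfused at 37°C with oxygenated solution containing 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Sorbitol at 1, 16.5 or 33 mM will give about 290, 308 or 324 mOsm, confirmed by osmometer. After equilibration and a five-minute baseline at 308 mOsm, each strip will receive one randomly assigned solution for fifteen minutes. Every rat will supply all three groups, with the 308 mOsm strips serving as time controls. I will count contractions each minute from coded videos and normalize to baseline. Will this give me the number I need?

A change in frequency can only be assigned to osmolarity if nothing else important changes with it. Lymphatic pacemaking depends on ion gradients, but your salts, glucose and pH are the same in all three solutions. Sorbitol, however, rises in step with osmolarity, so any action of its own would be counted in your slope. It appears from a small amount of experimental data on these vessels, rather than from first principles, to have one: at your upper dose it can roughly halve frequency with no osmotic change. The cause is unsettled. Your time controls stay at 16.5 mM, so they cannot subtract the effect of adding or withdrawing it, and your baseline may already be depressed. As written, the plan would probably exaggerate osmotic sensitivity.

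Keep your base and use 1, 16.5 or 33 mM mannitol instead. Recordings in mannitol can become inconsistent beyond about twenty minutes, so introduce it only for the five-minute baseline and fifteen-minute test. Equilibrate beforehand in glucose-only solution, with 33 mM giving 308 mOsm, provided a trial strip beats no more slowly in that than in about 5 mM glucose at matched osmolarity.

Aged tissue may differ, so also verify in the first animal that switching to the 308 mOsm mannitol solution preserves frequency relative to strips left in glucose. Then calculate control-corrected slopes within each rat, keeping the two directions and their peak and late values apart.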